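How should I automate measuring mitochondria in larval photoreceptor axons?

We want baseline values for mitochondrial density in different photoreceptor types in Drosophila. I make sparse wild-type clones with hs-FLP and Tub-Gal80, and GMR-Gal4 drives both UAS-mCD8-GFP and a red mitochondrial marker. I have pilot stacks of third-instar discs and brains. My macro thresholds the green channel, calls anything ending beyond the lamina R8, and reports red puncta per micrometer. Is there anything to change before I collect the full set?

Best answer: Take Bolwig's nerve out of your mask. It is the larva's own optic nerve, and with GMR-Gal4 you should expect it to be green whether or not there are clones, even though Tub-Gal80 is present. Because it travels beyond the lamina, your macro will call it R8 in every intact hemisphere. With sparse labeling, much of your "R8" measurement could come from a bundle of entirely different neurons.

Here is how I would proceed.

1. Skip the heat shock for some larvae with the complete genotype. Look for a lone bundle in the stalk and no green retinal growth cones. Flies without GFP will only tell you about autofluorescence. Do check your own line, including the red channel, because the evidence is narrow and descriptive, and the reason Gal80 fails to silence the nerve is unsettled.

2. Stay with sparse clones, and make each stack span the disc, stalk and brain lobe completely.

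3. Trace and erase the nerve before measuring. It starts by the mouth hooks, runs across the eye-antennal disc with no somata there, and reaches the larval optic neuropil. If you cannot find it, ask whether it was torn off, lies below your last slice, or lacks the driver or reporter.

4. Keep a segmented axon only if it joins a green cell body in the disc.

5. Replace the depth rule with markers. Nuclear Senseless identifies R8, and Ro-tau-lacZ identifies R2-R5, although it stains Bolwig's nerve as well. Depth also misleads because a few normal R2-R5 axons beside the nerve continue into the medulla. If you add mutants later, run them and wild type through identical steps.

6. Test the finished pipeline on samples with no green disc cells. It should report no axons.

Finally, don't discard animals because that one bundle glows. Worry about absent Gal80 when all the photoreceptors do.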